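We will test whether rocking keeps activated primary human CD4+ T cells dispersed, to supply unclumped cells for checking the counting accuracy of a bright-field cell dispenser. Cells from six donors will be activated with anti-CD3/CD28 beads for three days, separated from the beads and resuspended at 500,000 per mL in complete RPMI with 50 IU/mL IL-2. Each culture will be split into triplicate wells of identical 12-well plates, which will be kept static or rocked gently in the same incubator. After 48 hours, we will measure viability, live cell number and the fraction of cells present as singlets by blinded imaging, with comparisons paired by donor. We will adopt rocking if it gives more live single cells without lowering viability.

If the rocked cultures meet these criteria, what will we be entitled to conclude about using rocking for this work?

The proposed claim is a practical one, and the design fits it closely. Each donor's culture is split between identical plates in one incubator, so donor, activation history and medium cannot readily explain a difference. Blinding protects the scoring, and pairing by donor correctly makes six the number of independent comparisons.

The main way a singlet fraction could mislead is through cells dropping out of the count. Rocking might sweep aggregates into the middle of the well, strand cells at the edge or break dying cells into uncounted debris, leaving a remainder that looks well dispersed and viable. However, adoption requires more live single cells, and live cell number is measured alongside the fraction. With representative sampling, merely losing clumps or dead cells would not satisfy that rule. Residual beads could hold some cells together, but removal precedes the split, so both arms should inherit the same burden.

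Extra singlets could also come from greater proliferation, since mixing redistributes oxygen, nutrients and IL-2. The singlet fraction will help distinguish better dispersion from a simple increase in yield, and either would supply more usable cells. Rocking may likewise alter activation state by disturbing cell contacts. That would matter for a functional assay, but here the cells serve as objects for a bright-field instrument to count.

Once harvested, activated T cells can adhere to each other again or settle in a tube or dispenser reservoir. This applies to cells from either condition and belongs to the subsequent dispenser test. It does not undermine the choice of culture method.

If the criteria are met with reasonable consistency across donors, the authors may conclude that gentle rocking for 48 hours supplies more live, single, activated CD4+ T cells than static culture, with no detected loss of viability, at the tested density, plate format and rocking setting. If the singlet fraction also rises, they may describe the cultures as better dispersed. The result would not establish the mechanism, unchanged T cell function or the dispenser's accuracy, none of which is needed for this decision. I am confident that the design supports adopting rocking for this purpose, and recommend proceeding as proposed.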